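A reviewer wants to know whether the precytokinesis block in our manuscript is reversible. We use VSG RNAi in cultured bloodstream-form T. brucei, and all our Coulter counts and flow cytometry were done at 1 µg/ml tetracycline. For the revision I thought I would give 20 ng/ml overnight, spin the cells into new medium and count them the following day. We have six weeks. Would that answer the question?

Picking a lower tetracycline dose by eye is the natural move, but 20 ng/ml may still be about ten times what the arrest needs. Carried-over inducer could extend the knockdown and lead you to understate recovery.

Use doxycycline and measure how low you can go. Expect somewhere near 300 pg/ml, where it can give maximal arrest and still be washed away well enough, despite its greater stability and tighter binding. The tetracycline equivalent is about 2 ng/ml, with reportedly more scatter between experiments.

1. Give the first two weeks to the dose. In medium made with tetracycline-free serum, test 0, 30, 100, 300, 1,000 and 3,000 pg/ml doxycycline against the manuscript's condition.
2. Adopt the lowest concentration whose curve overlays that condition on every occasion. Keep the bottom doses in, because success at 300 pg/ml alone doesn't tell you it is the minimum.
3. Treat cells at roughly 3×10^5 per ml for 12 hours. Spin them down, wash with 20 ml medium, and return them to inducer-free medium containing the selection drugs.
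4. Count cells and measure VSG mRNA for no less than three days. Your next-day count could fall within the normal lag of about a day, and the transcript can take over two days to normalise.
5. On the day of the wash, plate tenfold dilutions of treated cells and of washed, untreated controls. Calculate cloning efficiency as −ln(fraction of empty wells)/(cells per well). Be prepared for only a small minority to recover, which bulk counts cannot distinguish from everyone recovering late.
6. Put the regrown cells back into 1 µg/ml tetracycline. They should stop as the original line does, while continued growth points to escape from RNAi.

In your response, restrict the claim to this clone and a 12-hour pulse. Avoid asserting that higher doses cannot wash out, which is unproven. Doxycycline's consistency advantage is also unquantified, so show your own repeats.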